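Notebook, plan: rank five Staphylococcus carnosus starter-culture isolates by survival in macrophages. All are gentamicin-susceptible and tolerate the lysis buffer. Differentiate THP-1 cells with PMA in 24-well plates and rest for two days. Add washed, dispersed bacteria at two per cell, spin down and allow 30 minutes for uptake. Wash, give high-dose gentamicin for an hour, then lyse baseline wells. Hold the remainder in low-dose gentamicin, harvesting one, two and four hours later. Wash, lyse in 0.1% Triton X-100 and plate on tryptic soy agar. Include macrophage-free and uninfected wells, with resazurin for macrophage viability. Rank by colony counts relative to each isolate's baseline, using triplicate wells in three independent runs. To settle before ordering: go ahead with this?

The ranking depends on having countable survivors throughout the time course. With roughly 250,000 macrophages per well, you add about 500,000 bacteria. If only a tenth are internalised and alive at baseline, that leaves 50,000, and a further hundredfold kill still leaves 500 per well. Running out of colonies therefore seems unlikely, and two bacteria per cell should not saturate uptake or killing.

Timing could matter, because baseline falls about 90 minutes after contact, when some killing will already have happened. You are therefore ranking survival from that point onwards. Phagosomal killing generally continues for hours, though, so harvests at one, two and four hours suit a non-pathogenic species that might approach the detection limit after a much longer incubation. Dividing by each isolate's baseline also largely removes differences in uptake.

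Gentamicin can enter macrophages by pinocytosis and add to apparent killing. However, it accumulates slowly and works poorly in acidic compartments, so a one-hour pulse followed by four hours at low dose is unlikely to dominate. All five isolates are susceptible, the macrophage-free wells check extracellular killing, and washing before lysis limits carryover onto the agar.

Macrophage death would expose bacteria to the drug and mimic poor survival, but S. carnosus lacks the major cytolytic toxins of S. aureus, the inoculum is low, and resazurin should reveal substantial cell loss. Clumping and detergent sensitivity could distort colony counts, but you disperse the inoculum and already know the isolates tolerate the lysis buffer.

I would go ahead as planned. None of these risks looks large enough to justify a change, and I am fairly confident the assay will reveal any substantial differences in short-term survival in THP-1 cells, although closely related isolates may tie.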